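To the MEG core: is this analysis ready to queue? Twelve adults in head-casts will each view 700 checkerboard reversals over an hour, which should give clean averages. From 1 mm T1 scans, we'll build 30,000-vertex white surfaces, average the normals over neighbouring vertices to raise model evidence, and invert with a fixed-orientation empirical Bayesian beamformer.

An hour allows plenty of head drift, but the casts take care of that.

We would query the step that expects a better fit from tidying an existing estimate. Data can reward an adjustment only if it is big enough to register in them.

Patch averaging turns white-surface normals by about 10°, as does restoring full-resolution ones, and MEG begins to notice at around 15°. Probably for that reason, you should expect no gain from either. You would run the whole job and miss an improvement available from the same scans.

Please substitute link vectors, running from each white vertex to the matching pial vertex. These depart from the normals by about 25° and improve fit in most people, on the limited evidence available. Decimate one surface and apply its vertex selection and triangulation to the other, since separate decimation destroys the pairing. Keep sources on the white surface, scale the links to unit length, and recompute the lead fields. We can then queue both links and plain normals, counting free energy differences above 3 and below −3 separately.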